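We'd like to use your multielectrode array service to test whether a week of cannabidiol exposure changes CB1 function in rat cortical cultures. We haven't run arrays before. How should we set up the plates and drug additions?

I'd compare CB1 agonist concentration responses after vehicle or cannabidiol, using 48-well arrays and at least three independent culture preparations. Plate roughly 50,000 to 100,000 cells over the electrodes on polyethyleneimine and laminin, adjusting for the array format. Start exposure once bursting is stable, usually around days 14 to 21.

Use vehicle and 0.1, 1 and 3 µM cannabidiol, balanced across each plate by baseline activity, with DMSO matched at 0.1% or less. Renew it with half-medium changes every two to three days. Split each group's twelve wells into six for agonist, three for vehicle additions and three for agonist after 1 µM rimonabant.

On day seven, record, wash all wells identically and test 24 hours later. After 15 minutes of equilibration at 37°C with CO2, record a 20-minute baseline. Add CP55,940 cumulatively at 1, 10, 100 and 1,000 nM, in small volumes about 20 minutes apart. Analyze firing and network bursts relative to each well's baseline, accounting for culture preparation, and finish with a viability assay.

Before calling CB1 unchanged, test 2-AG (0.1 to 10 µM) and the partial agonist THC (0.01 to 1 µM) on sister plates. Efficacious agonists like CP55,940 need few receptors, so their curves can stay normal despite impaired signaling. This may not hold in every preparation, so compare all three in yours.

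Residual cannabidiol can dampen CB1 signaling itself, so include a companion plate with brief exposure and identical washout. Add wells given 100 nM CP55,940 all week as a positive control for desensitization. Run one pilot plate first, because pipetting alone disturbs firing and you'll need to know the settling time.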